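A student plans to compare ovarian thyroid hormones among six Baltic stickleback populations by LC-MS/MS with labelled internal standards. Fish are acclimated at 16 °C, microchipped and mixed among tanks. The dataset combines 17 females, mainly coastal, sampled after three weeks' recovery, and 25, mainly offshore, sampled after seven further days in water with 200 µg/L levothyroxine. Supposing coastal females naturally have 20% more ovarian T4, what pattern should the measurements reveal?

Let's sketch the two groups side by side. We have 17 mostly coastal females with no added hormone, and 25 mostly offshore females that spent a week in levothyroxine. Levothyroxine is T4, so the mass spectrometer cannot distinguish it from the fish's own hormone. Labelled standards correct for analytical losses, and mixing tanks balances housing, but neither removes this exposure.

Would enough reach the ovary to matter? The bath contains 200 ng/mL, whereas fish plasma typically carries roughly a few to a few tens of ng/mL. T4 enters from the water, and developing oocytes take it up from the blood. Feedback and deiodination will offset some of that, but they are unlikely to cancel a week of continuous exposure. If we set natural offshore T4 at 100 and coastal at 120, a rise of only about 20% in treated fish erases the difference. A much larger rise, possibly severalfold, is plausible. The extra week could also change ovarian maturity, although that is probably minor beside the dosing.

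We should therefore expect the pooled data to show higher ovarian T4 in offshore females, reversing the natural pattern, with values clustering by treatment. T3 may rise too, though less predictably. For natural population differences, the student should use only the 17 untreated females and analyse the treated fish separately. Adjusting for treatment will help little with so little overlap, so detecting a 20% coastal excess will probably require more untreated offshore females sampled alongside coastal ones.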